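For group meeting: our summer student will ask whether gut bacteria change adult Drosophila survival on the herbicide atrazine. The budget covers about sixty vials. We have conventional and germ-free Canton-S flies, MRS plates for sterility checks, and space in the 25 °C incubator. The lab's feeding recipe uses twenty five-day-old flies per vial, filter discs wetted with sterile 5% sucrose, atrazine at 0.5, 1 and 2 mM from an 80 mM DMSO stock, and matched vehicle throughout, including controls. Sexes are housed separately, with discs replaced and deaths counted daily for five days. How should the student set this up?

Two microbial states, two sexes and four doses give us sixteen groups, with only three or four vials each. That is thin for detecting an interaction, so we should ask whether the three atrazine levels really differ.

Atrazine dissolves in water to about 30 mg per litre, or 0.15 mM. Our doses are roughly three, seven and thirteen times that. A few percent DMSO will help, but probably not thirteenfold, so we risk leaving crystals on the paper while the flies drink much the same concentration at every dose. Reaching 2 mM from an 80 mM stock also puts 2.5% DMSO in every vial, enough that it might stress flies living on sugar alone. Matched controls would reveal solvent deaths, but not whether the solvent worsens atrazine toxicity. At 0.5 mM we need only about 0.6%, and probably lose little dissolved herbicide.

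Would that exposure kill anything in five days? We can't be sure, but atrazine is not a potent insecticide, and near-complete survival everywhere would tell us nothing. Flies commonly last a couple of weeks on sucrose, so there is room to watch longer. Watching longer also lengthens the solvent exposure, so we should ask whether anyone has shown that germ-free flies tolerate it. If bacteria might change survival on atrazine, they might change survival on DMSO too, and flies already weakened by solvent could give us a false story of microbial protection. We cannot assume that even 0.6% is safe. Since little atrazine dissolves anyway, going lower costs us little: our existing stock at 0.25% gives 0.2 mM, still around saturation.

Let's have the student first spend twelve vials comparing 0.25% DMSO with plain sucrose in both microbial states and sexes, using two solvent vials and one plain vial per group for ten days. That can reveal only gross harm, and any excess deaths mean lowering the solvent again. Otherwise, the remaining 48 vials compare nominal 0.2 mM atrazine with vehicle over the same period, six per group, all at 0.25%. We will measure atrazine's effect against each group's own vehicle and compare those effects between microbial states.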